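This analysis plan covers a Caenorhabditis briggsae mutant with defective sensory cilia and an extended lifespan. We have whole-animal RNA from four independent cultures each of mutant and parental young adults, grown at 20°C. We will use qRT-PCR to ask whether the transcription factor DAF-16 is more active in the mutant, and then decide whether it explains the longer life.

Transcript levels reflect both the genes DAF-16 raises and those it lowers, and the two groups need not respond together. In young adult C. elegans daf-10 cilia mutants, the standard reporters sod-3 and mtl-1 stay flat although longevity largely requires daf-16. The DAF-16-like signature consists mainly of repressed targets, down roughly two- to fivefold. Induced reporters alone could therefore give us a false negative. That evidence comes mainly from one allele at one age, so we must validate each marker in C. briggsae.

1. We will build the panel around repressed targets, seeking orthologs of dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5.

2. We will add counterparts of sodh-1, sod-3 and mtl-1 where identifiable, without requiring their induction. Animals with reduced daf-2 function will be the positive control.

3. We will calculate ΔCt as target Ct minus the mean Ct of three reference genes. Log2 fold change is parental ΔCt minus mutant ΔCt, averaged separately for each class. A coherent fall in repressed targets will count as consistent with activation.

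4. Because these genes also respond to bacteria and other regulators, we will keep food identical and measure the mutation's effect in parental, daf-16 null and daf-12 null backgrounds. Each double mutant will be compared with its single null. We will call a change DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

5. Since the mutant is uncharacterized, we will also sequence its RNA. Hypergeometric tests will compare raised and lowered genes separately with several DAF-16 lists, plus DAF-12 and pathogen-response lists. Chance overlap is nK/N for n changed genes, K targets and N measured orthologs. New markers will be confirmed by qRT-PCR.

6. We will test whether removing either factor suppresses the lifespan extension, since expression cannot establish function.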